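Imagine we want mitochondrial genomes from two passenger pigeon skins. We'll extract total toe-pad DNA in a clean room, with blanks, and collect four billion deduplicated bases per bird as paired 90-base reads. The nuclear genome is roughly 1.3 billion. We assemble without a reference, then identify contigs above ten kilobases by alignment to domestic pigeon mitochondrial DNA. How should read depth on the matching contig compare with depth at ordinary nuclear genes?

The nuclear baseline follows from dividing four billion bases by 1.3 billion, which gives about threefold coverage. This is an upper estimate, since microbial DNA and unusable reads take a share. Mitochondrial DNA is present in many copies per cell, and its genome is only about 17 kilobases long. As a rough illustration, if just 0.1% of the sequenced bases were mitochondrial, they would provide about 235-fold coverage.

One concern is that the matching contig could be a nuclear insertion of mitochondrial sequence, which would also align to domestic pigeon. However, a single-copy insertion would be covered only about three times, and 90-base reads at that depth leave too many gaps and short overlaps to assemble readily across ten kilobases. Competing with the true mitogenome would require a large, highly amplified nuclear array, which is unlikely in a compact bird genome. Reads from ordinary insertions would be a small minority in the consensus.

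Degradation and the modest mitochondrial content of toe-pad tissue could reduce the excess, but would have to leave only about one mitochondrial copy per haploid nuclear genome to erase it. Preservation is much more likely to alter the size of the ratio than its direction.

The matching contig should therefore be far deeper than ordinary nuclear genes, roughly tens to hundreds of reads per position and possibly more, against about three or fewer. The exact ratio may differ between skins. High, reasonably even depth would support a true mitochondrial origin. Nuclear depth is best measured by mapping reads to single-copy pigeon genes, since most will not assemble.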